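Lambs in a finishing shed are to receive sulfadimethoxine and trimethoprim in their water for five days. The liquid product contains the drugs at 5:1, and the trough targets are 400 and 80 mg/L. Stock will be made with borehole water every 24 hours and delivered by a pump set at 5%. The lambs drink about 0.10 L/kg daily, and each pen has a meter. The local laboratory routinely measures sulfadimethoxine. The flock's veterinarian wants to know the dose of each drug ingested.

With perfect delivery, the daily doses would be 400 × 0.10 = 40 mg/kg of sulfadimethoxine and 80 × 0.10 = 8 mg/kg of trimethoprim. Consider what has to happen for that to be true.

The pump dilutes twentyfold, so the tank must carry 8 g/L and 1.6 g/L respectively. Plain water dissolves roughly 0.4 g/L of trimethoprim, depending on temperature and pH. A stock saturated at that level would supply 400 mg/L × 0.05 = 20 mg/L, a quarter of target. This only identifies a risk. Formulation may help, but delivery can also be lower still, despite organic diluent and a freshly mixed, even-looking tank.

If a twentieth of the trimethoprim arrived, the lambs would ingest 0.4 mg/kg. The sulfadimethoxine result could be unchanged, and dividing its dose by five would still give 8 mg/kg. Because the same reading fits such different doses, trimethoprim must itself be measured in the troughs.

Begin by holding trial stock in borehole water at shed temperatures for 24 hours. During treatment, have both drugs assayed in the tank and several troughs ahead of every renewal and approximately 1, 4, 8 and 12 hours afterwards. Divide the trough results by 400 and 80 respectively. Filling the lines depresses both fractions, sometimes for half a day, whereas selective loss keeps one down. A deficient tank sample places the trouble at the stock, and a satisfactory one points further along.

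Next, convert the meter readings to L/kg for each interval, multiply by each drug's measured mg/L, and total the products over 24 hours. Should trimethoprim remain unassayed, write "not determined", with a footnote that the nominal 8 mg/kg may far exceed delivery.

Examine the system for deposits every day, flush at the end, and sample for at least three more days. If recovery is low, try half-strength stock at 10%, or a different formulation, and reassay. The twentieth used above is illustrative, since evidence is too limited to predict this shed's loss. Confirm plasma exposure before crediting trimethoprim with any benefit, as little reaches the blood of weaned lambs by mouth.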